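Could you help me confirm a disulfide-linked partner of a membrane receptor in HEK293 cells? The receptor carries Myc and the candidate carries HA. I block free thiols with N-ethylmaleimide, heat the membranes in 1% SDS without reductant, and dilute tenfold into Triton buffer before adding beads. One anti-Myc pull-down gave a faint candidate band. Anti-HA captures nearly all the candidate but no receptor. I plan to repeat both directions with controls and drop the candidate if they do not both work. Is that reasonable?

Yes, it is. A failed reverse pull-down is uninformative when you capture a folded, noncovalent membrane complex, where a tag might be buried or a subunit might fall away. That situation calls for native gels and gentler detergent. Your samples are heated in SDS before capture, which exposes the tags, and the bond you are testing survives that treatment. A disulfide-linked pair should therefore come down by either end.

1. Prepare cells expressing both proteins, cells expressing each alone, and untagged cells. The single-tag samples show whether either protein sticks to the wrong beads.
2. Block thiols and denature as before. Use fresh N-ethylmaleimide so that new disulfides do not form during lysis, and keep reductant out of the capture and wash buffers.
3. Save some input, then divide each lysate between anti-Myc and anti-HA beads. Wash them identically and elute without reductant.
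4. Load about 1% of the input and 3–10% of each eluate to detect the captured protein. Use the remainder to detect its partner, because only a small fraction may be linked.
5. Split that remainder between nonreducing and reducing lanes. A linked pair should give a slow band containing both tags, which resolves into the separate proteins on reduction.
6. Repeat with independent cultures. Recovery varies with the lab and the antibody, so check yours by blotting the unbound fraction and, if you have one, processing a known disulfide-linked pair alongside.

Accept the partner if both captures recover the same reducible species above the controls. If anti-HA again clears the candidate without bringing any receptor, drop it as a disulfide-linked partner. The original faint band was then probably background, especially if it also appears without the Myc-tagged receptor. This conclusion concerns covalent linkage only, since your preparation disrupts noncovalent contacts.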